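Dear colleague,

A plant biologist would naturally assume that a few days of settling into assay wells would do seedlings good. Yet Arabidopsis treated this way shows fainter, delayed daily rhythms when later recorded in darkness. The reason is unknown.

A retinal physiologist might likewise trust that switching off the light restores the starting condition. But some primate retinal cells can then respond more strongly to dim flashes than they originally did, probably because light has eased a suppression. Neither preparation forgets its past just because the test is standard. That brings me to your project.

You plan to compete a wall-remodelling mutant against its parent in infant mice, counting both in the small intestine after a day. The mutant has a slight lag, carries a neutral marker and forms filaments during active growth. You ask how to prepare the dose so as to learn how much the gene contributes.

The open question is what comes before the test. Your flask is the seedlings' well or the retina's earlier light, and the mouse is the recording. Those cases can't tell us the direction, but some misshapen mutants regain a normal form in stationary phase, and perhaps pass through bile before losing it. You might dismiss an important gene.

Because overnight cultures can mask a severe colonization defect, you need to compare histories, where the botanist can just shorten the wait. Mix stationary mutant with stationary parent, and exponential with exponential. Given the lag, time each harvest from that strain's own growth curve. Look for filaments in both doses, match viable counts, and calculate competitive indices from each dose's plated ratio. If the arms differ, write that the defect depends on inoculum growth phase.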